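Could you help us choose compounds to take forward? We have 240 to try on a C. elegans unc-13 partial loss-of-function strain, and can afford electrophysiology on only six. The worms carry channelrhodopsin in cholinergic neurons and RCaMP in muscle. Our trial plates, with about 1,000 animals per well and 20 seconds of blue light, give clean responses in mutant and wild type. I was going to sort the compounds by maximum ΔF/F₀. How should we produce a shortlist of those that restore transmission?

Sorting by maximum would risk spending your six slots on compounds that merely excite muscle, while discarding real rescuers. A priming mutant can already peak like wild type despite very little evoked current, probably because its muscle compensates. Its weakness shows as an early fade, and your recording ends about when that begins.

1. Extend the blue light to about 120 seconds after a baseline. Keep your present worm numbers and run at least three independent replicates, with vehicle-treated mutant and wild type on every plate.
2. Subtract the fluorescence offset produced by the blue light. Include worms grown without retinal, whose corrected traces should be flat.
3. Convert every well to N(t) = ΔF(t)/ΔF(peak), using that well's own peak.
4. Before using any compounds, plot vehicle mutant minus vehicle wild type. Look for the curve to fall below zero after around 20–25 seconds.
5. Define the fatigue index as mean N(t) from 90 to 120 seconds. Shift this window if another separates the pilot controls better relative to their scatter, then lock it. Measure the gap for your allele, since a gap comparable to the noise cannot support a screen.
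6. On that index, calculate rescue = (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant). Zero means no benefit, and one means the wild-type level.
7. Retain compounds that repeatedly move the index toward wild type by more than, for example, three standard deviations of the vehicle mutant wells.
8. Inspect their peak sizes and times to peak. A compound that weakens or delays the response can look like a rescuer after scaling, so set those cases aside.
9. Send up to six of the strongest remaining compounds for electrophysiology.

The index and cutoff are untested proposals, so try both on fresh control plates first. A better-sustained trace will not by itself prove that priming was repaired.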